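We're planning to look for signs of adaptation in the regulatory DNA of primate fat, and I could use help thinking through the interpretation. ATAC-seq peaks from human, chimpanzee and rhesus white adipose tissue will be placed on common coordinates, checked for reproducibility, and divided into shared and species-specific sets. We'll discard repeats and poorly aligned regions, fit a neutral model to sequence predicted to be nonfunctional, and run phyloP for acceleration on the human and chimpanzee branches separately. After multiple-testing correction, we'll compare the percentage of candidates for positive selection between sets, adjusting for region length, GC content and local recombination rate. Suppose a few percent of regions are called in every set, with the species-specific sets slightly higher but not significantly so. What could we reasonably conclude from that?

The comparison rests on few substitutions. At roughly 0.6% divergence per branch, a 500 bp region carries about three, so only strong acceleration will survive correction. Modest adaptation, including a single important base change, will be missed in every set.

A different test or neutral model could change which regions are called. To change the comparison, however, it would have to favour one set over another. The same test is applied throughout, with poor alignments removed and length, GC content and recombination adjusted for, so a large hidden enrichment is unlikely to arise from that choice. Biased gene conversion and local mutation rate variation can still mimic selection at individual regions, which is why the calls remain candidates.

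The reasonable conclusion is that a small minority of adipose regulatory regions show branch-specific acceleration, with no detectable excess among those with species-specific accessibility. The adjusted odds ratio and its confidence interval should be reported to show how much enrichment remains possible. The slightly higher percentage is not evidence of more adaptation, and the null result does not show that the sets are equivalent or that fat regulation evolved neutrally.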